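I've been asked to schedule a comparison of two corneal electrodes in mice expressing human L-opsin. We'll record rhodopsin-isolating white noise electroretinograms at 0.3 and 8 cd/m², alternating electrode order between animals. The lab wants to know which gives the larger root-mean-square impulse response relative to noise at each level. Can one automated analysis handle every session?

I'd be reducing traces from quite different conditions to one number, unseen. That causes trouble if the number depends on a shape that doesn't persist. At about 2.5 to 10 cd/m², this response can resemble a cone response upside down and almost as large, so a peak finder could report a false rod trough. Not every lab finds this. For rod curves, I'd have to check polarity and set inverted levels apart.

But root-mean-square size is identical whichever way up a trace lies. Both electrodes face the same retinal signal at each level, and I'm attributing nothing to rods. Inversion can't change the winner, so I'll book the sessions and use one script throughout.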